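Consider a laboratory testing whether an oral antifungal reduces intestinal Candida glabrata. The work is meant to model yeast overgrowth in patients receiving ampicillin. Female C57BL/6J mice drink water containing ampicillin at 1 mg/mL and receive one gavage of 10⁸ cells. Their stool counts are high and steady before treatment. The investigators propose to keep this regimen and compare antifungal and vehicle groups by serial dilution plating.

Antibiotic conditioning is the standard route to high burdens, and its drawback is that it disturbs resident bacteria. When those bacteria must stay intact, pilot plain water with sensitive plating, because three-week carriage near 10³ CFU/g of cecum rests on one facility and mice elsewhere can clear the yeast within days.

Here, however, ampicillin exposure is the condition being modeled, so the proposed design is right. Continue it in both groups, randomize cages, count suitable dilutions of weighed stool, and confirm that vehicle-treated mice remain colonized.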